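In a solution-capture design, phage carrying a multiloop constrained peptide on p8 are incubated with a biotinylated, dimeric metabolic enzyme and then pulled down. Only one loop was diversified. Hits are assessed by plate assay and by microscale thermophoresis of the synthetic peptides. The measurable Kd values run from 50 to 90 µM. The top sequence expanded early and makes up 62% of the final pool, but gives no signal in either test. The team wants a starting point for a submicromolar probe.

Let a clone's recovery and amplification per round be w times those of its competitors. After n rounds, its odds in the pool have grown by roughly w^n. Avidity can raise w even when one peptide binds feebly.

An affinity measurement has no such compounding. Occupancy is C/(C+Kd), where C is free peptide concentration, so a Kd far above C gives almost no signal. Dominance with negative assays is thus compatible with real binding. Neither expression describes room for improvement, so discarding the top sequence could cost the best parent. Advance it provisionally alongside the 50 µM binder.

Because w includes growth, and this rescue's success rate is unknown, test the clone. Titrate its phage and look for competition by a confirmed peptide. Pan individual NNK substitutions at all non-cysteine positions for two rounds, with and without enzyme, and reject the clone if recovery and preferences match.

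The undiversified loops have never been optimized and may offer new contacts. Randomize each separately with the original loop fixed. Keep p8's avidity until clones improve, then transfer to monovalent p3.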